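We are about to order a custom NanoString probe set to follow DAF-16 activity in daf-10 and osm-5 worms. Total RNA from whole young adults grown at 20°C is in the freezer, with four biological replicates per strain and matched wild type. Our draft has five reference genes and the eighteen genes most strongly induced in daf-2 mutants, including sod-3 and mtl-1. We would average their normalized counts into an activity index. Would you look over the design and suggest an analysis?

Your draft samples only induction, and could report no activity in worms that need DAF-16 to live long. At this age, daf-10 reproduces just a small portion of the daf-2 program. Something like four fifths of that portion consists of repressed genes, while sod-3 and mtl-1 stay near baseline. Counting molecules more precisely cannot compensate for missing probes.

1. Reassign much of the set to repressed targets, starting with C32H11.4, dod-17, dod-24, T19D12.4, T24B8.5 and ZK6.11. Do not reject them for also being immune or DAF-12 targets. Retain sod-3 and mtl-1, and include sodh-1, whose induction is plausible but less secure.

2. Add daf-2 RNA as a positive control, and verify that all samples came from the same bacterial conditions.

3. After background and reference normalization, subtract mean wild-type log2 counts from mean mutant log2 counts for each gene. Report one index for repressed genes and another for induced genes. A repressed index around −1 to −2 fits activation even if the induced index is zero.

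4. Collect each sensory mutant in daf-16 null and daf-12 null backgrounds, along with both single nulls. Fit a two-way ANOVA to log2 counts, with sensory genotype and regulator genotype as factors. Dependence on DAF-16 requires a smaller sensory effect in its absence and a significant interaction.

5. Pilot osm-5 by qRT-PCR before ordering. These markers derive mostly from one daf-10 allele at one age, and fewer than half may carry over. If they fail, sequence the RNA and test increased and decreased genes separately against several DAF-16 lists, plus DAF-12 and pathogen-response lists. Use a hypergeometric test, where chance overlap is nK/N for n changed, K listed and N measured genes.

6. Test whether each null suppresses the phenotype you care about. Counts alone cannot establish function, and whole animals can mask induction in a single tissue.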